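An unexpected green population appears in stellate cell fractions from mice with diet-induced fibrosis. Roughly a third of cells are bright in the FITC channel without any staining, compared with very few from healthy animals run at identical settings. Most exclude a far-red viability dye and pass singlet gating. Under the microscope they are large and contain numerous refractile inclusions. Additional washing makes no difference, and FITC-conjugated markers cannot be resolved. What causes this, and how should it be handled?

This is almost certainly autofluorescence, most likely from hypertrophied stellate cells. In diet-induced fibrosis, some stellate cells appear to accumulate droplets that fluoresce green as well as the usual retinoid blue. Their identity needs checking, because macrophages loaded with lipid and ceroid (lipofuscin) also fluoresce and float with stellate cells. Steatotic hepatocytes are the next candidate.

To distinguish them, stain an aliquot for CD45 or F4/80 in a red-laser channel clear of your viability dye, and record retinoid fluorescence at about 450 nm with 355 or 405 nm excitation.

- Negative cells with strong retinoid fluorescence are probably stellate cells, so keep them, gated separately from blue-only cells.
- Green cells positive for CD45 or F4/80 are probably macrophages. Gate them out or deplete with CD45 beads.
- Negative cells with little retinoid fluorescence, sometimes binucleate, suggest hepatocytes. Add 50 g spins for 3 minutes before the gradient and gate out the rest, since fatty ones pellet poorly.

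Whichever it is, leave FITC empty as an autofluorescence channel and move markers to APC, Alexa Fluor 700 or APC-Cy7, changing the viability dye if needed. PE often suffers too, and even far-red can. Set gates with unstained and fluorescence-minus-one controls from fibrotic mice, or use autofluorescence extraction on a spectral cytometer.

To confirm identity, sort both populations gently (100 µm nozzle), since the green cells are fragile, and image desmin and F4/80 staining. You can also compare Lrat, Adgre1 and Alb by qPCR, but Lrat can be low in hypertrophied stellate cells.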